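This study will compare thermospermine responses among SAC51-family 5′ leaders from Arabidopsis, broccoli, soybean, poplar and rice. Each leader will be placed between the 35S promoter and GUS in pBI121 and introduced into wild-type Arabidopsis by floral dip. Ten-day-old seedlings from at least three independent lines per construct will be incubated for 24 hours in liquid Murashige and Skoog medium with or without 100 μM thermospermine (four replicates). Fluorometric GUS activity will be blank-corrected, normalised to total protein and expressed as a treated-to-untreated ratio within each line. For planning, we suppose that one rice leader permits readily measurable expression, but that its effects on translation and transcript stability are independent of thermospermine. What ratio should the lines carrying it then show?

I start with what sets GUS activity in these seedlings: transcription from 35S, survival of the transcript, its translation and turnover of the enzyme. In a responsive SAC51-family leader, thermospermine relieves repression by upstream open reading frames. This rice leader is assumed to affect translation and stability equally with or without treatment, so whatever repression it imposes cancels in the ratio. Insertion site and copy number also cancel within each line, and readily measurable expression keeps the denominator safely above the blank.

Could the promoter itself respond to thermospermine? That would move the ratio even with an indifferent leader. But the established action of thermospermine on these genes is translational and depends on their leaders, and I see no particular reason for 35S to respond appreciably. GUS is also stable, so the seedlings begin treatment with a substantial pool already made. To double that pool within 24 hours, transcription would have to rise by considerably more than twofold, which seems unlikely. Lines carrying unmodified pBI121 would check this directly, but the possibility doesn't change my prediction.

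I also wonder whether a day in 100 μM thermospermine could alter total protein or general translation enough to distort the normalisation. A general change would tend to move GUS and total protein in the same direction, and suppression of new xylem differentiation over one day should barely alter the composition of a ten-day-old seedling. Both groups experience the same liquid incubation, so I would expect only small deviations from these sources.

I therefore expect a treated-to-untreated ratio of about 1 in each line carrying this rice leader. Absolute activities may differ considerably between those lines, but their ratios should cluster around unity, while responsive leaders should give ratios above it.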